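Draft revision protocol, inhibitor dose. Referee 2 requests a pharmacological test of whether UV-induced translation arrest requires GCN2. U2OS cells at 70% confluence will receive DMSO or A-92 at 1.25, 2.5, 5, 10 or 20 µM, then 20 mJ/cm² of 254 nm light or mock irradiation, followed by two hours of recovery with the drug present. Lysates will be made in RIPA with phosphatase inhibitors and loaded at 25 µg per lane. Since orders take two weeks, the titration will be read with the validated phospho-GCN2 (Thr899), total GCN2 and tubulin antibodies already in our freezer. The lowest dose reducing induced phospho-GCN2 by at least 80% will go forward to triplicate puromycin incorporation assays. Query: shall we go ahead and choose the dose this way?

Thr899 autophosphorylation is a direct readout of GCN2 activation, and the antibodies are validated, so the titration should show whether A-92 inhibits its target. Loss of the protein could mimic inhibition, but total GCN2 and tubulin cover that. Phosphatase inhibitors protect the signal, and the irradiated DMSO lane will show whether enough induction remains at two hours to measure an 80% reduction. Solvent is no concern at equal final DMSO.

That expectation of the titration contains an untested assumption, however. GCN2 restrains translation by phosphorylating eIF2α, and the blot would measure only its phosphorylation of itself. The two reactions need not fall at the same dose.

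Whether they separate, and in which direction, cannot be worked out on paper. According to the few experimental data available, A-92 can block eIF2α phosphorylation while Thr899 remains strong, and doses around 20 µM can raise phospho-eIF2α without UV. Laboratories differ on this, so it needs checking in these cells. Where it holds, the 80% rule would either select a dose that provokes the response under study or reject a working inhibitor.

The dose should therefore not be chosen as drafted. Order phospho-Ser51 and total eIF2α antibodies, run the planned series with and without UV, and freeze the lysates during the two-week wait. Carry forward the lowest dose that prevents the UV-induced rise in the ratio of phosphorylated to total eIF2α without raising that ratio in mock-irradiated cells. Probing Thr899 in the same lysates will show whether the readouts diverge here, but a persistent band should not disqualify the dose.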